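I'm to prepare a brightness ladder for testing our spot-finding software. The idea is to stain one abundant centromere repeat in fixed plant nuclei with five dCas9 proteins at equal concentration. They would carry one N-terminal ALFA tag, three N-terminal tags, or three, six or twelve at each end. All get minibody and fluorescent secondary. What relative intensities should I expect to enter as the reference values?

This treats a count of binding sites as a measure of light. That holds only if each site is equally likely to be filled and the carrier binds its target equally well throughout. Large detectors may compete for room on a small array, and a very long array may disable its carrier, so both ends of such a ladder are doubtful.

Counting tags would give me 1, 3, 6, 12 and 24. In this system the first two rungs actually coincide, and the last falls back. I would be blaming the software for missing differences that were never on the slides. Crowded antibodies and impaired dCas9 are possible explanations, though neither is established.

The usable stretch is from three to twelve tags, where two-layer staining brightens almost proportionally. I should expect about 1 for three tags at one end, 2.6 for three at each end and 5 for six at each end. Twelve at each end will be weaker, with more background, and short linkers won't measurably shift the rungs. I'll make only the three middle proteins, then measure background-subtracted foci independently in 25 to 50 nuclei each and enter those measurements as the references.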